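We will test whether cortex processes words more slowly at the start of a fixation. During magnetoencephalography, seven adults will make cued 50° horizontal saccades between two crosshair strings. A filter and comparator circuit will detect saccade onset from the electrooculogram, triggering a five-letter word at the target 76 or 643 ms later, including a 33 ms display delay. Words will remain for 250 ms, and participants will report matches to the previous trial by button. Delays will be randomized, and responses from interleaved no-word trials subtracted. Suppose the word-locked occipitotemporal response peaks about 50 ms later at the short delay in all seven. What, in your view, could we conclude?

You could not conclude that cortex processes words more slowly at the start of a fixation. A lag of about 50 ms is expected even if processing speed is unchanged, because the early word appears before the eyes arrive.

Saccade duration grows with amplitude, at roughly 20 ms plus 2–2.5 ms per degree, so a 50° movement lasts roughly 120–150 ms. Your 76 ms already includes the display delay. The word therefore appears some 45–75 ms before landing, while its image is off the fovea and sweeping across the retina. Saccades this large also often undershoot and need a correction. At 643 ms the eyes have settled and the word is legible immediately.

Useful input thus starts late only in the short condition, by about the size of your effect, and that word also loses part of its 250 ms of viewing. Agreement across all seven people does not help, since they share the same mechanics. Subtracting no-word trials removes activity caused by the saccade itself, but cannot correct when the word became readable.

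I would reduce the saccades to about 10°, which typically take roughly 45 ms, or trigger the word from measured landing. In either case, use eye tracking to confirm that gaze is on target before the word appears. Realigning existing trials to landing would probably remove much or all of the lag. Only a delay that persists for words presented to stationary eyes would support your hypothesis.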